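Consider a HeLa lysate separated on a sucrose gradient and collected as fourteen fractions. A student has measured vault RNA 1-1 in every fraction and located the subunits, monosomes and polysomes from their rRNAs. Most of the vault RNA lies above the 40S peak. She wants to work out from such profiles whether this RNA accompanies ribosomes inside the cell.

Fix cells with about 2% formaldehyde for 10 minutes at room temperature, then sonicate, which fixed polysomes withstand.

The reason is that the observed share, signal at 40S and heavier divided by total signal, roughly equals the share originally bound multiplied by the probability of surviving lysis and centrifugation. For labile complexes, that probability stays low under native or mild conditions. Cross-linking raises it, so increase formaldehyde until the share plateaus, stopping before lysis becomes inefficient and tolerating broader peaks. The 2% figure rests on one RNA, so titrate yours.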